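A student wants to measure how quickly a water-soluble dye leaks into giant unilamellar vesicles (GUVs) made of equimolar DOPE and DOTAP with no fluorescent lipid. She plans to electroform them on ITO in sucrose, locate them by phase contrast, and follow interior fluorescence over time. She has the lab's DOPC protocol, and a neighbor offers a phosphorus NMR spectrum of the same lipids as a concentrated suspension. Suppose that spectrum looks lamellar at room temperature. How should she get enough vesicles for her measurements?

**1. Can she rely on the DOPC protocol because the spectrum looks lamellar?**

No. Dye-free DOPE/DOTAP does stay lamellar when warmed in concentrated suspension, but such a spectrum is not an established predictor of swelling. The same lipids with about 5 mol% head-labeled TopFluor-DOPE are known to give no usable GUVs uncooled, even with plasma cleaning and a stronger, faster field. That mixture needs three hours at about 3 °C with a raised AC amplitude. The dye may promote nonlamellar connections between bilayers, but cooling might instead act on electrode reactions or film hydration, so leaving out the dye does not settle her case. She should choose the temperature by vesicle yield.

**2. How should she make that comparison?**

She prepares two identical chambers. For each, she spreads 15 µL of roughly 1 mg/mL lipid on nitrogen-plasma-cleaned ITO slides and dries it for 15 minutes under vacuum. She fits a 1 mm spacer and fills the gap with 150 mM sucrose. One chamber stays at room temperature, and the other is held at 3 ± 1 °C. Both receive the same field for three hours, at a higher frequency and amplitude than she would use for DOPC, so that temperature is the only difference.

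Meanwhile, she coats observation glass with 1 mg/mL avidin for 10 minutes. She transfers equal volumes of each harvest into osmotically matched glucose over that glass and waits 30 minutes at 20 °C. She then counts sedimented GUVs over equal areas, ignoring floating multivesicular objects.

**3. What should she do with the counts?**

If both chambers fail, her first move is to try a higher amplitude in the cold. If room temperature gives as many usable vesicles as cooling or more, she drops the cooling. If the cold chamber gives more, she swells all her leakage batches at about 3 °C.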